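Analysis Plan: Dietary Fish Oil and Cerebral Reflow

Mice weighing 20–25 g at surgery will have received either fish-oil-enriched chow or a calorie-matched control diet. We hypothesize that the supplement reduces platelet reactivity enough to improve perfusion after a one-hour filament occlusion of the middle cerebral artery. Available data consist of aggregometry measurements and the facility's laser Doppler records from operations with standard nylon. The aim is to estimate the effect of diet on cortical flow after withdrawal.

Model requirement. The diets will be compared using collagen-coated filaments, unless facility records and tissue already establish a reproducible thrombotic deficit. Standard nylon produces a largely mechanical block, after which flow can return unaided to over 80% of baseline. A modest dietary effect could disappear against that ceiling. Collagen activates platelets and may leave about two thirds of flow missing, which gives the diet much more room to act.

Preparation. We will cut 6-0 nylon to about 20 mm, then heat-blunt, mark and disinfect it before coating, because heat and solvents may harm collagen. The insertion ends will be dipped repeatedly in 1 mg/ml aggregometry-grade fibrillar collagen and air-dried to carry about 5 µg each. No dip count is established, so we will adjust the procedure until twenty filaments gain about 100 µg on a microbalance, then fix it. Tips will be remeasured and stored dry. No heparin will be used.

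Validation. Support for the coating is limited and does not extend to diets. Control-fed mice will therefore first receive coated or bare filaments of the same diameter. We will proceed only if coating produces a persistent deficit. Nearly full recovery will prompt checks of collagen activity and load, while excessive mortality will prompt a lighter coat. The pilot variance will determine enrollment.

Measurement. Relative flow equals 100 × signal / preocclusion baseline and must drop below 20%. Recording will continue through 60 minutes of occlusion and 60 minutes afterward. Perforations and unsuccessful occlusions will be excluded, but low reflow alone will not justify exclusion.

Comparison. Diets will be randomized by cage. A blinded analyst will estimate the difference in final flow and its 95% confidence interval, allowing for cage. Neurological scores and swelling-corrected infarct volumes at 48 hours will show whether any gain is accompanied by less injury.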